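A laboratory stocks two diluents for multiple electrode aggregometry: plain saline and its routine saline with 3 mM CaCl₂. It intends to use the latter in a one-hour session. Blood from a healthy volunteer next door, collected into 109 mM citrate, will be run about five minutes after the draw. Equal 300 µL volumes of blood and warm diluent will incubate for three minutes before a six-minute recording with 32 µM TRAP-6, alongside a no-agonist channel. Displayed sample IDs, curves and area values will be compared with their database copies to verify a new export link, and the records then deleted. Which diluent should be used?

Adding calcium to citrated blood raises the possibility of clotting in the cuvette, so the quantities matter. At the usual one-to-nine collection ratio, 109 mM citrate becomes about 11 mM in the blood and about 5.5 mM after equal dilution. The diluent contributes 1.5 mM calcium to that mixture. Even with the blood's own calcium included, citrate remains in clear excess. Free calcium rises enough to support platelet responses, but recalcification is only partial, and fibrin formation during nine minutes of incubation and recording is unlikely. This is also the laboratory's routine diluent.

Does TRAP-6 add to that risk? It activates the platelet thrombin receptor PAR-1 directly, but it has none of thrombin's enzymatic activity and cannot cleave fibrinogen. At 32 µM it should give a healthy donor's platelets a substantial curve. Warming, stirring and contact with the electrodes can cause some spontaneous aggregation, which would appear in the no-agonist channel.

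What about running the blood only five minutes after the draw? Samples are commonly rested longer, and very fresh platelets may give somewhat different area values. That would matter for comparison with a reference interval or between donors. Here each result is compared only with its own database copy. A slightly high or low area tests the link just as well, because the transferred number either matches the display or does not. Coming from next door, the sample also faces little transport stress, and it will not age appreciably in an hour.

The session needs identifiable records with curves and numbers distinct enough to expose a swap or a corrupted transfer. A stimulated channel and an unstimulated one should provide that contrast. Plain saline would probably do so too, but it offers no advantage for checking the export, and since the records will be deleted, no clinical interpretation rests on either choice.

Use the routine saline with 3 mM CaCl₂, as intended.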